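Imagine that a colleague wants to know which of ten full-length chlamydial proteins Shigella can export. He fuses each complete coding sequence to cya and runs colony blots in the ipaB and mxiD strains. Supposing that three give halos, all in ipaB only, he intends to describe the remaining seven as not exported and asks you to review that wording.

A blank colony blot can hide secretion, as it commonly does for short amino-terminal Inc fusions. Whether whole proteins are missed as often is unknown, so he should check before claiming seven negatives.

Ask him to immunoblot cells and 25-fold concentrated medium from exponential liquid cultures of all seven, in both strains. CRP should stay inside the cells, and IpaD should reach the ipaB medium. He should look for an appreciable share of each fusion released by ipaB alone, disregard mere traces of very abundant ones, and base his wording on those results.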